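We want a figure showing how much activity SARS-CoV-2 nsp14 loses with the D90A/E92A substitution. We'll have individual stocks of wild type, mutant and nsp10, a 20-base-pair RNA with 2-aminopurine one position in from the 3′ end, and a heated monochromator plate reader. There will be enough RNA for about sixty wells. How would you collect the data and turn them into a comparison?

You are comparing rates that may be very far apart, so the observation window can decide the answer. A fast reaction stops when its substrate runs out, allowing a slow one to catch up, while an early look may miss the slow one entirely. Your reporter takes two cuts to release. If the mutant works at all, a short read could call it dead, and a late endpoint could understate its defect.

You can't borrow the answer, because labs disagree. This mutant can lag and then rise slowly with nsp10 in your kind of assay, yet others find no activity by FRET or gels with plenty of enzyme. The cause is unknown.

Pilot 10 µM RNA, 50 nM nsp14, 500 nM nsp10 and 2 mM magnesium at 30°C, exciting at 310 nm and reading at 380 nm. Calibrate with enzyme-free RNA and equimolar free reporter. Continue far beyond the wild-type plateau, and compare lags and slopes per unit enzyme. Include each separately purified protein alone: a comparable rise there suggests RNase, while one requiring both subunits supports intrinsic activity, barring wild-type carryover. Cross-check by gel, and report activity as detected or not detected, with your conditions and detection limit.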